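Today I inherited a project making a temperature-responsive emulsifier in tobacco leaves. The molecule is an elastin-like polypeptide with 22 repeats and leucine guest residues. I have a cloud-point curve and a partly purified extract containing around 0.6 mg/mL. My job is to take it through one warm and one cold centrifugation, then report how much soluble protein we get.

I can't count on chilling to reverse the clouding. Unlike their longer relatives, chains this short and hydrophobic may stay clumped well below their cloud point, especially above roughly 0.4 mg/mL, and my cold spin would remove them.

I'll dilute to 0.3 mg/mL, keep the warm step brief and ice the pellet immediately. After resuspending it cold, I'll bath sonicate on ice for 30 minutes before spinning. Reports from other groups disagree, so I'll try a small portion first and look for leftover product in its cold pellet by gel.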